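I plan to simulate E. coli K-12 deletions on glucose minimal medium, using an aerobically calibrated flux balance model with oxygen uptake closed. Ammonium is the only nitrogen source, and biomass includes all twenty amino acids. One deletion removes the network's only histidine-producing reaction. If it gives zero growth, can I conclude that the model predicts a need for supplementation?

Best answer: Yes. Parameters moved between regimes can bring the old regime's costs along. Here ATP maintenance may be about 70 mmol/gDW/h in fast aerobic growth but a nearly constant 20 anaerobically, so keeping it can understate growth. Labs disagree, so check it and replace it as needed when predicting rates.

To mislead you, though, ATP would have to be what prevents growth. Your mutant can neither make histidine nor obtain it, and biomass requires it. Growth is zero at any maintenance value. Run the deletion with your existing parameters and report a predicted histidine requirement.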